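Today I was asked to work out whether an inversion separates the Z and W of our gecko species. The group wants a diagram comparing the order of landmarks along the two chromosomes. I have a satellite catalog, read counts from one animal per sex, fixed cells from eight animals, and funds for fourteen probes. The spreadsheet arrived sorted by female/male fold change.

To compare order, I need landmarks present on both chromosomes. An inversion can move a satellite without changing its amount, so my best evidence may sit at a fold change of 1. Autosomal copies also flatten real W enrichment. Nor can I trust the first row, since an autosomal polymorphism between two geckos can account for megabases of difference.

I'll set aside eight probes regardless of bias. Families on related geckos' sex chromosomes come first, followed by any sharing a supercluster with ribosomal DNA. I'll fill that group with clear tandem repeats, mixing the largest families with ones around 0.1–0.25% of the genome.

Six probes can go to normalized ratios of at least 2 or under 0.75, or families lacking male reads. I'll start with the most abundant in each direction but keep scarce female-biased candidates, which could identify W outright. These proportions are a judgment, as few species have been examined.

Before drawing anything, I'll orient the arms by two-color FISH and check landmark order across our animals, because a polymorphic Z site could mislead me.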